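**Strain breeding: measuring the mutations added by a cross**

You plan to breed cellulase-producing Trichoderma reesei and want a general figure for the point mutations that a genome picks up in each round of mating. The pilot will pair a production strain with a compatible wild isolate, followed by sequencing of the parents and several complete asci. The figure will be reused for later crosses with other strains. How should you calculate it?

Dividing the pilot's total evenly between the parents could give a figure that fits neither. Abundant repeat-induced point mutation (RIP) in offspring shows only that at least one parent performs it. In Neurospora crassa, the FGSC2225 genome stays almost untouched even with a proficient partner, and the average falls to about half the partner's rate. Whether your Trichoderma pair has such an imbalance needs checking.

**Check:** Use inherited markers to place each new mutation on a parental genome. For each parent, confirm that duplicated regions are well covered, then search them for clusters of C-to-T or G-to-A changes. Sequence more asci if a parent appears quiet in only a few.

**If both show clear RIP:** Average them. Different totals alone do not establish a deficiency.

**If one shows almost none across many asci:** Record that genome separately and leave it out of the general figure. Divide the active parent's own mutations by the number of asci, without halving, and use that as your planning value for proficient strains.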